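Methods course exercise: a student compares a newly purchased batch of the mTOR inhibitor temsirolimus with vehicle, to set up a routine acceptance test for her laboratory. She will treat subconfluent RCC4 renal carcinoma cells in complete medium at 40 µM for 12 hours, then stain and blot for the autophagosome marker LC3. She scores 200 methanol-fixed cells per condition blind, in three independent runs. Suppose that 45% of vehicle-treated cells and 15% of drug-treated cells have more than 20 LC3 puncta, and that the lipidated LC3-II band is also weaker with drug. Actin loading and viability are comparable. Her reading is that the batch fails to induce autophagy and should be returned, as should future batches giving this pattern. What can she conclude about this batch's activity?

LC3 puncta and the LC3-II band both register how much lipidated LC3 is present on membranes at the moment of harvest. That amount rises as autophagosomes form and falls as they fuse with lysosomes and their LC3 is degraded or recycled. Both assays therefore measure a standing pool, whereas autophagic activity is a rate.

Blind scoring of 200 cells in three runs makes chance or observer bias an unlikely explanation for a fall from 45% to 15%. Comparable actin and viability argue against underloading and cell death, and the weaker band shows that the fall is not merely a fixation artefact. The decrease can be taken as real.

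Two different processes could produce it. Autophagosome formation may have slowed, or clearance may have accelerated enough to outpace formation. For example, doubling formation while cutting each autophagosome's lifetime to a quarter would halve the pool, despite twice the throughput. The vehicle cells already carry many puncta, and 12 hours is ample time for stimulated turnover to deplete them. Agreement between staining and blotting cannot distinguish these explanations, because both sample the same pool.

The proposed fault also fits poorly. An inert batch should resemble vehicle, yet this one reduces the proportion of high-scoring cells threefold. It is doing something, although that need not be mTOR inhibition. Temsirolimus inhibits mTORC1 at nanomolar concentrations, so 40 µM invites other effects, and even a largely degraded batch could retain enough drug to act at that dose.

Comparing LC3-II accumulation with and without a brief lysosomal block would address autophagic flux. An acceptance test, however, needs to establish potency against the drug's target, which flux at 40 µM would still not do.

She can conclude only that this treatment lowers steady-state LC3-II and puncta, a result compatible with either increased or decreased autophagy. She should not return this or future batches on that pattern. The acceptance test should instead measure loss of S6 kinase phosphorylation at Thr389, relative to total S6 kinase, after a short nanomolar dose series run alongside a known active lot.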